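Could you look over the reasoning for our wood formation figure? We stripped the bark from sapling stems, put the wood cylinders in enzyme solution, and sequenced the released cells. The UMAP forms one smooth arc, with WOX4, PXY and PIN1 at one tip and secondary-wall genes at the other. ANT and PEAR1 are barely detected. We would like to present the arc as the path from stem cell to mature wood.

The near absence of ANT and PEAR1 catches my eye. It suggests that initials and phloem were discarded with the bark. Your supposed stem cells may therefore be differentiating rays, which can also express WOX4, PXY and PIN1. Both tips would then be endpoints. Ray and fusiform precursors resemble each other enough to merge into one arc, and a few in situ probes could reinforce the mistake because rays reach the cambial region.

Before drawing the figure, collect rays, vessels and fibers by laser microdissection, ideally from the same internode, and sequence them. Cut rays only from the middle of tangential sections, since oblique rays near the edges overlap fibers. Score each cluster against each reference by transcriptome-wide correlation and by shared upregulated genes, accepting labels supported by both.

With those three endpoints fixed, search the other clusters for two origins, one ray and one fusiform, where meristem gene sets peak. Present the paths as proposals.

Not every lab finds this pattern, so check your proposed order against expression in serial tangential sections.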